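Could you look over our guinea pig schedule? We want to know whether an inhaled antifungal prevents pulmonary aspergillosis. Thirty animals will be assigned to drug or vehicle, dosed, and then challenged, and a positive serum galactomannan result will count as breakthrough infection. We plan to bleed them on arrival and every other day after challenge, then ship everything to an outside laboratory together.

Galactomannan can be persistently high without infection, and your design would score that as breakthrough. The evidence is limited and comes from rabbits, so check whether your guinea pigs behave similarly.

Ship the arrival samples immediately. Set an eligibility limit beforehand, starting at an index of 0.5 and checking it against uninfected animals. Resample those above it and replace any that remain positive. Arrange a rapid repeat just before allocation, and wait for the report before dosing or challenging. Learning this at the end would leave you discarding responses from animals you could have replaced.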